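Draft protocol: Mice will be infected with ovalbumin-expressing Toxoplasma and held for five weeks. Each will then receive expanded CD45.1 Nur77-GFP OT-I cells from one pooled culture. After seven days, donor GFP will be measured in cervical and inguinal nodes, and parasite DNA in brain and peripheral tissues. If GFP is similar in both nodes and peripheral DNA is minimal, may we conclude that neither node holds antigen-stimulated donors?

Comments: Variation between cell preparations might be a reviewer's first objection, but the pooled culture removes it.

The weakness is that no sample is known to be negative, and the detector has not been shown to respond under these conditions. Agreement between two unknowns is then ambiguous, since both may be negative, both may be positive, or the detector may be unable to tell.

In this model, both nodes can contain equally high proportions of donors that have divided in response to antigen, despite scant parasite DNA outside the brain. Day-seven GFP in expanded cells can also match that in mice lacking the antigen altogether, and why it does so is unresolved. The draft could therefore declare two positive sites negative. Dye dilution measured against a parental infection should decide, as follows.

1. Add recipients infected with the parental strain at the same time. Uninfected mice would miss bystander division.
2. Label the expanded cells with CellTrace Violet just before transfer.
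3. On day seven, process the nodes separately, gate on CD45.1, and set the fully diluted boundary with host CD8 cells.
4. Calculate the percentage of donors fully diluted, expecting roughly 45–50% with antigen and 10% without.
5. Subtract the parental mean for each node type, and report antigen-dependent stimulation if the difference is reproducibly positive, without claiming that it occurred in that node.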